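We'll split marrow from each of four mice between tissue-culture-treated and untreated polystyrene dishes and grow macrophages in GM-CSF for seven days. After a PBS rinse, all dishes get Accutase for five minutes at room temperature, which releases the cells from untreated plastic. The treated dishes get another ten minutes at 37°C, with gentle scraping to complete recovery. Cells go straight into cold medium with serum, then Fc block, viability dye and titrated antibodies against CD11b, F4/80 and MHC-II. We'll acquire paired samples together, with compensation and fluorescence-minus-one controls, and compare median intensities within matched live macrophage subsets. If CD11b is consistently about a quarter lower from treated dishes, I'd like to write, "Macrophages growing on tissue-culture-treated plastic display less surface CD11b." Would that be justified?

The proposed sentence describes cells as they grow in the dish, whereas the measurement is made after harvest, so the issue is what else could separate the two groups by the time they are stained.

Splitting each marrow controls for differences between mice, and paired acquisition with titrated antibodies and compensation addresses staining and instrument variation. GM-CSF cultures are heterogeneous, but comparing matched subsets limits the effect of shifting proportions. The viability dye excludes cells ruptured by scraping.

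The harvest itself is harder to dismiss. One group receives five minutes of Accutase at room temperature, while the other receives three times that duration, mostly at 37°C, plus scraping. Accutase is gentle, but it is still a protease mixture, and CD11b is an exposed adhesion protein. Extra digestion could remove its epitope, and warm detachment could alter its trafficking, in cells that remain alive. Cold serum-containing medium limits further change without restoring anything already lost. Unchanged F4/80 or MHC-II would not settle this, because proteins differ in susceptibility.

Whether this harvest costs a quarter of the signal is unmeasured, but such a loss is plausible and runs in the expected direction. Because every treated dish gets the harsher procedure, the artefact would also repeat consistently across all four mice. Simply giving both groups the longer harvest would help, although cells that detach early would still be exposed differently from those that remain attached.

The sentence would therefore not be justified by this design. I would add parallel dishes from each marrow, stain them for surface CD11b while still attached, cold and unpermeabilised, and compare background-corrected signal per cell by imaging within the same marker-defined subsets. If the reduction is present before detachment, the claim can stand.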